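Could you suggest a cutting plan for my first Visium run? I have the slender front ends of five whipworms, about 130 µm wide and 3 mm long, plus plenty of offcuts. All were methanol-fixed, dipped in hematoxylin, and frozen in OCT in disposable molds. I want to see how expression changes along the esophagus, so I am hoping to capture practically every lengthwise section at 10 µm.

I would move them out of those blocks before cutting. You have only thirteen sections per worm, and if one froze a degree off level, only seven or eight will run its whole length. A perfectly aligned block face cannot prevent that.

Build a pad of fresh OCT on the chuck and trim until the blade sweeps its entire surface. Tighten the head and put an orientation mark on the chuck. Working cold, follow the stain to carve out a worm, taking off all the old OCT you can. Now comes the part that matters most: get it touching the pad from tip to tip, with minimal softening if it is bent. Add a small drop of chilled OCT and freeze immediately so the pad stays hard. Withdraw the head, match your mark, let everything reach cutting temperature, and keep sections as soon as color appears. Avoid overlapping their OCT on the slide, or they may attach poorly.

This has had little formal testing. Rehearse on offcuts and compare RNA integrity with and without the transfer, pooling two or three pieces per extraction.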